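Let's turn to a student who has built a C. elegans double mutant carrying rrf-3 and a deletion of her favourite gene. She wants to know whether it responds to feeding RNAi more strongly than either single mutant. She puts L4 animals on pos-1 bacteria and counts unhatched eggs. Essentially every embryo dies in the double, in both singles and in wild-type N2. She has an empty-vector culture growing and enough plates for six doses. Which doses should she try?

She should spread them widely, say 100%, 50%, 25%, 10%, 3% and 1% RNAi culture in density-matched vector bacteria. You would crowd the doses above 50% if the clone barely worked in wild type, because a sensitive mutant might then sit just over the knockdown threshold and lose its phenotype with slight dilution. But look at her N2 plates. This clone kills everything even there, so it may need substantial dilution. She runs the ordinary wide series, finds where lethality becomes low in the more sensitive single, and compares the genotypes at that dose.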